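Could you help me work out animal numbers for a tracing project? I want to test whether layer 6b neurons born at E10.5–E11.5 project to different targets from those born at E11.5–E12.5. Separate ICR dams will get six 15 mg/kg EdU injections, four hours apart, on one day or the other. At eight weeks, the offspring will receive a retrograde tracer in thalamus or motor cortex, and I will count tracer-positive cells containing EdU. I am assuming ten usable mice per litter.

Your later group combines four-hourly injections at E11.5–E12.5 with surgery in adulthood. Expect almost all those pups to be stillborn or abandoned, leaving you no comparison. Tolerance appears to be stage-dependent, so fix this before calculating numbers.

1. Give the later dams four 15 mg/kg doses, at noon on E11.5, 18:00, midnight and 06:00. You should still get about five times the labeling of one pulse.
2. Keep six doses for the earlier group, but budget on six adults per ten pups.
3. Rear pilot litters, because survival with four doses has no dependable estimate. If losses are heavy, reduce the number of injections, since smaller frequent doses are unproven.
4. Divide the adults required by the pilot's adults per dam, and spread each group over several litters.
5. Measure coverage as the EdU-positive share of NeuN-positive layer 6b cells at several rostrocaudal levels.

Then compare the tracer-positive fraction of EdU-positive neurons between groups, since raw counts also reflect coverage. Interpret small differences cautiously, because inherited label makes the windows overlap.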